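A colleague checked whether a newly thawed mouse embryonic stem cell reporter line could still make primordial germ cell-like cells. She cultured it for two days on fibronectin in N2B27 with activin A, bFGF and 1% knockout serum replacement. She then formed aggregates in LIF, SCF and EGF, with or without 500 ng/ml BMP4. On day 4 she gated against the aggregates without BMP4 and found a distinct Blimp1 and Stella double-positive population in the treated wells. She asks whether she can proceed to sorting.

Her control is appropriate, and she can proceed. Aggregates without BMP4 become a misleading negative when the preceding culture has already supplied BMP4 together with a WNT agonist. Some lines then make germ cell-like cells without another dose, and adding one can lower the output. Her first stage used activin A and bFGF, which produce epiblast-like cells that are competent to respond to BMP4 but have not yet been given it. The aggregate dose is their inducing signal, so withholding it gives a sound baseline.

She should keep 500 ng/ml BMP4 and apply the same gate to live single cells in both conditions. Alongside the double-positive percentage, she should record that fraction multiplied by live cells per aggregate, which tells her how many wells to prepare. A sample of sorted cells should be checked for Prdm14, Tfap2c and Nanos3, and an independent induction will show whether the thawed stock performs consistently. Nothing here calls for developing a medium without BMP4 or redrawing her gates.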